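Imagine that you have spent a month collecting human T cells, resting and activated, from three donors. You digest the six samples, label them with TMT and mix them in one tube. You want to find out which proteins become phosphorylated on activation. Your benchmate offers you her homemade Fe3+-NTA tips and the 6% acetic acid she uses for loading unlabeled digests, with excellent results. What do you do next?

Accept the tips, but make your own buffer. You want 0.5% acetic acid in water, at a pH of about 3, both for equilibrating the tip and for dissolving your sample. With TMT attached, phosphopeptides that would have bound in her buffer can drip into the waste. They can escape titanium dioxide too, although this recipe is only for the iron tips. Perhaps less acid means less competition for the metal, but that explanation is unproven.

Would you notice the loss? You probably wouldn't. What you elute can still be mostly phosphopeptides, and all six channels leave together, so your ratios look fine. You simply see fewer sites.

So before you touch the donor tube, label some cheap cell line digest and try half in each buffer. Count the phosphopeptides and compare the peak areas of those found in both. Then get an actual recovery. Add TMT-labeled phosphopeptide standards ahead of the tip in one run, add the same amount to the eluate in another, and divide the first signal by the second. Budget your cells from that number.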